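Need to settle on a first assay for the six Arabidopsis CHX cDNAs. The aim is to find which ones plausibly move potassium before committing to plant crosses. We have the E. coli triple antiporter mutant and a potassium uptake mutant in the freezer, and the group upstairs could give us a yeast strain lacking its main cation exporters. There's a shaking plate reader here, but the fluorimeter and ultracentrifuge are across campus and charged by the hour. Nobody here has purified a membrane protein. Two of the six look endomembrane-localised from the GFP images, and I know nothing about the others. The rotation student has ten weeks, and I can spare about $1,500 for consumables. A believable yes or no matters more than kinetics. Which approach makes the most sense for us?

I'd start with growth rescue of your E. coli potassium uptake mutant. It tests potassium fairly directly, fits your budget and has worked for several CHX proteins, including endomembrane ones.

Clone all six into an inducible vector such as pBAD24, with empty vector and E. coli kup as controls. Maintain transformants with 30 to 50 mM KCl, wash three times in potassium-free medium, and inoculate defined glycerol medium at OD600 0.02. First titrate KCl from 0.1 to 30 mM to find where the vector control just fails. Then screen around that concentration at pH 5.5, 6.5 and 7.5, with 0.002% and 0.02% arabinose, for 48 hours at 30°C. Use three independent transformants, plus high-potassium wells to reveal toxicity.

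Allow three weeks for cloning, three for screening and four for confirmation. Believe a positive if it survives retransformation and disappears when you mutate the conserved transport-site aspartate. Negatives remain inconclusive because plant proteins may misfold in bacteria.

Yeast is the better fallback for those, especially the endomembrane pair. Ask whether the upstairs strain also lacks KHA1, since several CHXs rescue alkaline, low-potassium growth in that background. Save the triple antiporter mutant for testing suspected efflux, and skip vesicles and purification for now.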